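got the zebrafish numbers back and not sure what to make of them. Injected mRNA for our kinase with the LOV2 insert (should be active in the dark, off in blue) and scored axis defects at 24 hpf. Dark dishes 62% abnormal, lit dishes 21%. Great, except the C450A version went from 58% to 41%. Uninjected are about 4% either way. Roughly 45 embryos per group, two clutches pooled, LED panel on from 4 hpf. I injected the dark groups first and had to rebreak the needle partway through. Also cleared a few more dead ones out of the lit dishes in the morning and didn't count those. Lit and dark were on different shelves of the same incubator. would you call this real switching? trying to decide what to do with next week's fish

Promising, but I wouldn't call it yet. The 41-point drop isn't convincingly bigger than the control's 17 at this sample size, and the needle change and uncounted deaths could both flatter the lit groups. Twenty hours of blue light may also partly switch off C450A, probably through flavin photoreduction, so its drop needn't be an artifact, though that's uncertain in fish.

I'd use next week's fish to repeat it:

1. Calibrate the drop, inject each construct with one needle, then randomize embryos between light and dark.
2. Use three clutches, analyzed separately, with about 40 embryos per group each.
3. Add insert-free kinase as your light-insensitive control. If only that ignores light, C450A is probably responding.
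4. Keep lit and foil-wrapped dishes together and check water temperatures, since lamp heating can mimic switching.
5. Remove unfertilized eggs before splitting, then count every death and score blind.

A drop in every clutch at matched temperatures, absent with insert-free kinase, would convince me.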